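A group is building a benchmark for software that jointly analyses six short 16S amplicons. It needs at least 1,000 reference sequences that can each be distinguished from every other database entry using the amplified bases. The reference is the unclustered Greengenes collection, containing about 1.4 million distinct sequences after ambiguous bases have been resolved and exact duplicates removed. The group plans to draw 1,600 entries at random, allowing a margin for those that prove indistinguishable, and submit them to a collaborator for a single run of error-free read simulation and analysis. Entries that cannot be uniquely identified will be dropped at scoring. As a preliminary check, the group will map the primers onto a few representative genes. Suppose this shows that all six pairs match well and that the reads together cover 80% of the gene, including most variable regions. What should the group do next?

Getting 1,000 usable entries from 1,600 requires at least 62.5% of the draw to be unique over the amplified bases. Sampling noise is only about twenty entries, and error-free simulation removes sequencing mistakes from consideration. Nearly everything therefore depends on the true unique fraction, which I have not been given.

Does covering 80% of the gene tell me that fraction? It tells me how much of each sequence is read, but uniqueness depends on where an entry differs from its closest relatives among 1.4 million. Including most variable regions should separate distant organisms well. An unclustered collection, though, is crowded with nearly identical sequences from heavily studied taxa, and a random draw will land in those crowds often. Removing exact duplicates leaves entries that differ by one base, or only in how far their ends extend. If ambiguous bases were resolved by listing the alternatives, that will have created still more close neighbours.

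An entry fails if even one neighbour differs from it only outside the reads. As a rough illustration, with differences scattered evenly, an entry with one single-base neighbour has an 80% chance of being distinguishable, while an entry with five has about a 33% chance. Many entries will have no such neighbour, so the overall fraction could fall on either side of 62.5%. Primer mismatches and truncated records will also deprive some entries of amplicons, which a few representative genes would not reveal.

If the fraction were one half, the group would have about 800 scorable references and would find out only after spending its single run. I cannot say that this will happen, but the answer can be computed exactly from data already in hand, using a modest script.

Before submitting anything, the group should extract the bases that would be read from every database entry, under the simulator's primer rules, and group identical results. It should then draw its 1,600 from the entries that stand alone, which I am confident will be numerous enough.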